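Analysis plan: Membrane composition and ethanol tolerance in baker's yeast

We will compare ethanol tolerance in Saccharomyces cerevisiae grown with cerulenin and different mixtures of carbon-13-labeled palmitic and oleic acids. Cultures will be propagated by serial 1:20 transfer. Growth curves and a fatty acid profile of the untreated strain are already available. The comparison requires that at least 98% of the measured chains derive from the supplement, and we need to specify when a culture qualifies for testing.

Eligibility will rest on measured composition. Dilution predicts 0.25% inherited material after two transfers, but it ignores any synthesis that continues under the inhibitor, so it will not be reported as purity.

At every transfer, we will analyze fatty acid methyl esters by GC/MS. Because yeast can elongate and desaturate supplied chains, we will identify native chains by their lack of label. A culture will qualify when these make up no more than 2% of the total. A plateau above that level will prompt a check of the inhibitor.

Each cerulenin batch will be titrated to prevent unsupplemented growth while allowing rescue, and solutions will be made fresh. Every transfer will include an inhibited culture without fatty acids. Its growth will indicate a failed block, whereas its arrest will not rule out low-level synthesis.

We will provisionally budget eight transfers, since Bacillus subtilis can need five to eight for adaptation and clearance. That guide is thinly supported and may not hold for yeast. Ethanol tolerance will be analyzed against the composition measured at harvest.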